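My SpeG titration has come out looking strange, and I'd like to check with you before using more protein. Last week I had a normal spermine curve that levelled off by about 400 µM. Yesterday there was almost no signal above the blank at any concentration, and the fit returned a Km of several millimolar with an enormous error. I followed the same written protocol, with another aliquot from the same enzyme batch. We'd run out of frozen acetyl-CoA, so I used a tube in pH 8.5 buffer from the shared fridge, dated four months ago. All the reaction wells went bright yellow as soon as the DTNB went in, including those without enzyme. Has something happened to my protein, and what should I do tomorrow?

Your protein is probably fine, and the old acetyl-CoA is almost certainly the culprit. Its thioester hydrolyses at pH 8.5, so four months would leave little substrate and plenty of free CoA, which turns DTNB yellow immediately, even without enzyme. Discard that Km, since you were fitting noise.

Tomorrow, get fresh acetyl-CoA and compare it with the old tube at your usual assay concentration, using just buffer and DTNB, alongside a buffer-only control. This costs no protein. The old material should go bright yellow while the others stay nearly colourless. If the buffer also turns yellow, remake it, checking for DTT, mercaptoethanol or TCEP.

Next, run duplicates at 400 µM spermine with fresh acetyl-CoA, yesterday's enzyme and a no-enzyme blank. If the rate is close to last week's, go ahead with the titration. If the blank is clean but activity is low, try an untouched enzyme aliquot, then fresh spermine. Should you have to order acetyl-CoA, wait for it, because subtracting the background won't replace the missing substrate.

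Make the new stock at about 10 mM in water or dilute sodium acetate at pH 5, and freeze single-use aliquots at −80 °C. An A260 reading won't reveal hydrolysis, since free CoA absorbs there too, so use the DTNB check on any doubtful tube.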